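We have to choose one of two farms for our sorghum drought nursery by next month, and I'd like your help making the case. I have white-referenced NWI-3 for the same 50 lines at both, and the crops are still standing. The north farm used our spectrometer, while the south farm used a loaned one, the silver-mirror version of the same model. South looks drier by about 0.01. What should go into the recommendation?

Hold the recommendation until both spectrometers have read the same sorghum together. Different mirrors might produce that gap even after white referencing. The effect is little studied, so check directly.

Take simultaneous readings across lush and droughted plots, with identical viewing geometry, panel and smoothing. Calculate north unit minus south unit, and add its mean to the southern data, switching to Deming regression if the differences trend. Validate on another day's plots. Call south drier only if its gap exceeds calibration and sampling uncertainty combined. Without pairing, decide from leaf water potential.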